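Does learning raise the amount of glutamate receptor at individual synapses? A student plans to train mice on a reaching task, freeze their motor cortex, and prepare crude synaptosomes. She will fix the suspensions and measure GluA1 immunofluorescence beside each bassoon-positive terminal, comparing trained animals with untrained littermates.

Which fixative should she choose? She should use ethylene glycol bis(succinimidyl succinate), 2–2.5 mM in PBS for 10 minutes, followed by glycine and capture on positively charged glass. Judged only visually, it adds no clumps.

Why not formaldehyde? Even short, chilled, quenched treatment clumps synaptosomes, merging several synapses' fluorescence.

Can she then trust each pairing? Not yet, because unfixed particles also aggregate, which neither dilution nor an unfixed control excludes. She should minimize spins and delays, mix separately dyed aliquots before processing, and cut handling further if particles show both dyes.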